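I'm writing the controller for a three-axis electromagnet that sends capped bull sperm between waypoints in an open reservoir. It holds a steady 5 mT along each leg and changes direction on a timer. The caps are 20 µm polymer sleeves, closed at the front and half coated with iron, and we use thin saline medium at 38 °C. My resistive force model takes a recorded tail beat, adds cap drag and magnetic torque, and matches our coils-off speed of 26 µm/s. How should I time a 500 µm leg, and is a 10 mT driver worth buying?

A capped sperm can swim about 1.6 to 1.7 times faster under a steady 5–10 mT field, at the same beat frequency. Limiting the head's yaw probably reshapes the flagellar wave. Your model replays a fixed beat, so suppressing yaw will add only a few percent, and your swimmers are likely to overshoot.

Start with 26 × 1.6, or about 42 µm/s. That makes a straight leg 12 seconds rather than 19. Doubling the field should add little, so I would not buy the driver for speed.

The multiplier has little data behind it, and the waveform explanation is unconfirmed. Calibrate on your rig by capturing three seconds at 500 frames per second with the coils off and then on. Average positions over 0.1 seconds for path speed, read frequency from tail curvature, and divide speed by frequency. The gain should appear in that distance per beat. Make sure it disappears when you cut the current, and that sleeves without sperm stay put.

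Finally, set the timer to 500 µm divided by the measured velocity along the leg, which allows for corkscrewing.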